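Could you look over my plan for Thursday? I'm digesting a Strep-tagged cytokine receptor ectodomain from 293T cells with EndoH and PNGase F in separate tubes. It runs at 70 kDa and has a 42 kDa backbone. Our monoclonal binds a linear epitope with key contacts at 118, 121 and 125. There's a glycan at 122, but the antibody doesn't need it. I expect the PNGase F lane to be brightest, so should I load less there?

Plan for that lane to be faint or blank, and keep the loading equal. PNGase F converts asparagine 122 to aspartate, placing a negative charge among your contacts, which could defeat even a glycan-independent antibody. EndoH retains the asparagine, so that sample may stay detectable. Stain the same digests for total protein and probe a duplicate blot for the tag. If both show the 42 kDa product, a blank monoclonal lane means lost recognition. Evidence for this effect is limited, so let those controls decide for your antibody.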